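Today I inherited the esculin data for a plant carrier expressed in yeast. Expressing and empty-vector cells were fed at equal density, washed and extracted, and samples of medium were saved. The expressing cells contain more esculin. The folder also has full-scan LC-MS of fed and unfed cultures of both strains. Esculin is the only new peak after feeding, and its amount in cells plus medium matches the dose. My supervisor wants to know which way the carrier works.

More compound inside suggests import. Before writing that, I should ask whether the esculin peak represents everything the cells took up. It would fail to do so if they rapidly converted the substrate into something else, as plant cells do when they glycosylate many coumarins. Then a large hidden store can shrink while the free compound rises, and an exporter can pass for an importer.

The folder already answers this. Feeding produces no derivative in either strain, and unchanged esculin accounts for the dose. There is no room for a substantial hidden pool. Esculin is itself a glucoside, but it is the compound that was fed and measured, so that changes nothing. I can use the ordinary analysis without enzyme digests or further metabolite work.

First I will convert the peak areas to moles per incubation, using the esculin calibration and the extract and medium volumes. I will subtract any background in the unfed samples and confirm from the records that induction, timing and washing were the same for both strains.

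Next I will divide the esculin in the cells by the esculin in cells plus medium for each culture. I will compare that fraction between strains, treating independent transformants as the replicates, and list recovery beside it. The medium should have lost what the cells gained, although that drop may be hard to resolve if uptake is a small part of the dose.

If the higher cellular share holds across transformants, I will report that the carrier promotes net esculin import in yeast under these conditions. I will add one sentence saying that metabolism was negligible, so that readers can see why measuring the parent was enough. Then the figure can go to my supervisor.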